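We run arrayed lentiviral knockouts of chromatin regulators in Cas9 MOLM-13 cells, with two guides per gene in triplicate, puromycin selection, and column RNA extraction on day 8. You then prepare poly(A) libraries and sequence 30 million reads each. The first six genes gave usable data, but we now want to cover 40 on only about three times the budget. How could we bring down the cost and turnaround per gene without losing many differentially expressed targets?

I'd switch to early-barcoded 3' RNA-seq, such as BRB-seq or prime-seq, at about 8 to 10 million reads per sample. You need to roughly halve the cost per gene, and pooling after reverse transcription removes most of the library cost and handling. You lose isoform information and some weakly expressed targets.

- Run two guides in two independent transductions each. That makes 160 samples plus controls, with about 1.5 times your original reads. Keep both guides, since their agreement guards against off-target effects.
- Transduce and select in plates, and replace columns with magnetic beads.
- Put six to eight control wells on each plate, using guides that cut neutral loci, and split replicates across plates.
- Try harvesting on day 4 or 5, if selection is complete. It's faster and may recover more targets, since responses can fade by day 8 as knockouts are outgrown or compensate, even for non-essential genes. Record viability, as essential regulators may need an earlier harvest still.

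Before committing, downsample your existing data to 5 and 10 million reads with two replicates per guide, and count how many original targets you recover. If the loss is too great, restore the third replicate before adding depth, since replication usually buys more power.

Fading doesn't happen in every system, and some chromatin effects build slowly, so check the timing and the new chemistry together. Run two of the original genes on days 4, 6 and 8 with matched controls, and take the earliest day with a strong signature shared by both guides.

If splicing matters, use reduced-volume poly(A) libraries and deeper sequencing for those genes. Freeze half of every lysate so you can do that later without repeating the knockouts.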